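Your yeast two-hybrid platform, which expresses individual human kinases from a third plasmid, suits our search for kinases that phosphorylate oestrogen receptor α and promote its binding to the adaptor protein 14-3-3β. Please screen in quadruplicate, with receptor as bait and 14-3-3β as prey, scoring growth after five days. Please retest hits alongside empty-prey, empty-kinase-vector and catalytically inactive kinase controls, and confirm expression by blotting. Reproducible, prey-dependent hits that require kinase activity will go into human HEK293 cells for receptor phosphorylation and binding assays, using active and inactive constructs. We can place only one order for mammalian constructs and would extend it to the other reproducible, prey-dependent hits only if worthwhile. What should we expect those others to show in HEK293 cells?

The remaining hits will be of two kinds. Those that also grow with the empty kinase vector reflect background receptor binding to 14-3-3β and say nothing about the kinase. Those that need the kinase plasmid but tolerate the inactivating mutation are more informative. Direct reporter activation is an unlikely explanation because growth requires prey, and chance is unlikely after quadruplicate screening and retesting.

Residual catalysis could produce this pattern. Five days of growth is a threshold readout, so a weakly active mutant could score like the wild type, and blotting would not distinguish them. Most catalytic mutations are severe, however, so this should explain only some cases.

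A more general explanation is that the kinase protein bridges the partners or stabilises a receptor conformation that binds 14-3-3β. Many kinases bind 14-3-3 proteins, and yeast enzymes can supply the necessary phosphates. Either mechanism places the kinase in contact with the receptor complex, and docking is also how kinases select substrates. If docking alone gives full growth, any additional phosphorylation is invisible. Moreover, a human kinase may lack its activating partners in yeast, leaving both versions effectively inactive. HEK293 cells may provide those partners, while competition from endogenous 14-3-3 clients could make phosphorylation more important for binding. Growth with an inactive mutant therefore shows that full activity is unnecessary in yeast, without establishing that it is irrelevant in human cells.

Excluding these hits thus risks losing real receptor kinases. Some may well increase receptor phosphorylation and binding in HEK293 cells more strongly in their active form, while others will promote binding in both forms or do nothing. The proportions are uncertain, and the yield will probably be lower than for the activity-dependent hits. With only one order available, it is still worthwhile to include active and inactive constructs for every reproducible, prey-dependent hit that exceeds the empty-kinase-vector control, leaving out only those that do not.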